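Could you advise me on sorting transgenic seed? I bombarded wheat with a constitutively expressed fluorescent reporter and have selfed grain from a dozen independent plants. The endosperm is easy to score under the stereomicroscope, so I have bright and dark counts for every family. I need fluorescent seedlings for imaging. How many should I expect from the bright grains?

Your counts arise from double fertilization, which normally gives embryo and endosperm the same inserts. The two tissues need not both express them, however, even with a constitutive promoter. After bombardment, bright endosperm overpredicts bright seedlings by roughly a tenth. Many events lose almost nothing, while a few yield no expressing seedlings, and a 3:1 endosperm ratio does not guarantee agreement.

Measure each family before relying on your sorting:

1. Halve a sample of grains, including dark ones, and keep the halves paired.
2. Score the endosperm, germinate the embryo half, and score the seedling.
3. Count grains positive in both tissues (a), endosperm only (b), seedling only (c), and neither (d).
4. From N bright grains, expect N × a/(a+b) fluorescent seedlings, before germination losses.

Keep several events, because extra sowing cannot rescue one whose seedlings are all dark. The one-tenth figure rests on narrow evidence, so replace it with your own counts, and choose plants for imaging by their own fluorescence.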